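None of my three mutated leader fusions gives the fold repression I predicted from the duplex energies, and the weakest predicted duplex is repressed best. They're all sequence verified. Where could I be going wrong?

Probably nothing is wrong with the constructs, because duplex energy is a poor predictor of fold repression. Repression also depends on site accessibility, pairing speed, Hfq and competition with ribosomes, and differences of 1 or 2 kcal/mol are within prediction error.

The likeliest explanation for the reversal is that your mutations changed the leader's folding. A weaker duplex at an exposed site can beat a stronger one buried in a hairpin. Rerun each full leader plus the early coding sequence in IntaRNA or RNAup, which include the cost of opening the site, and look for new pairing registers or a second site that could sustain repression. Check position too, since a mismatch in the seed usually costs more than one at the edge.

Next, the mutations may have altered basal translation, which changes both ribosome competition and your measurable range. Compare the unrepressed values first, after subtracting autofluorescence or other background, since that takes no new experiment. A fusion near background can give a misleading ratio in either direction.

Finally, abundant sRNA may be saturating all three, leaving the ranking to other factors. Titrate its expression with three cultures per fusion, and compare the induction needed for half-maximal repression.

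If your aim is to prove pairing, you don't need the ranking to fit. Take the mutant that loses most repression with near-normal basal activity and rescue it with a compensatory sRNA. If the same sRNA bases match a second site, rescue may need that one compensated too. If none loses repression, footprint the site before designing more.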